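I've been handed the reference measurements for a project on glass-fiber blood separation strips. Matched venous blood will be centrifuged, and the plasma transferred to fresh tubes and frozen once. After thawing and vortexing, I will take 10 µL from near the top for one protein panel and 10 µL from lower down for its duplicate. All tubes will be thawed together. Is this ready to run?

Unequal freeze–thaw histories would be the usual concern, but every tube gets exactly one cycle.

What catches my eye is drawing replicates from different positions. Wherever composition varies from place to place, changing the place changes the answer. Our strips are like that: the first 5 mm after the red cells can yield almost twice the protein per area. That's why they call for dropping that band, extracting 5 to 20 mm, and normalizing to total protein.

But the problem needs a gradient that lasts until sampling. My material is a freshly vortexed liquid, and dissolved proteins don't settle out on the bench. The top and the middle of the tube are the same sample.

The plan is ready. I'll thaw completely, vortex, pipette both 10 µL portions and report their mean concentration, without discarding any layer or rescaling the results.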